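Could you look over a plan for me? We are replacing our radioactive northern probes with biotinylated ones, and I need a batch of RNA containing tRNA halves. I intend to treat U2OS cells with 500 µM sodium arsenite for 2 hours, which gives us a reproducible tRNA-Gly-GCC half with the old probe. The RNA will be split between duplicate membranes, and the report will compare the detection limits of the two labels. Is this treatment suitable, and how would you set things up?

Yes, go ahead with arsenite. The choice becomes a problem when someone wants to attribute the halves to oxidation. In U2OS cells, that calls for 100 µM menadione for 2 hours, because N-acetylcysteine eliminates its effect but does not block cleavage after arsenite. Menadione both frees RNases from their inhibitor RNH1 and oxidatively inhibits the RTCB ligase. Arsenite does only the former, and hydrogen peroxide only the latter.

Your report compares two labels on the same RNA, so the cause of cleavage has no bearing on its conclusion. You already have a reliable source of halves, and you need no antioxidant controls.

1. Grow enough cells to supply the entire comparison, including repeats. Treat with 500 µM sodium arsenite for 2 hours, keeping vehicle dishes alongside.
2. Extract total RNA by a method that retains small RNAs. Pool each condition, measure its concentration, and freeze aliquots.
3. Check one aliquot of each with your established probe. Responses to these stressors are mixed across labs, so confirm that this batch contains the induced band.
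4. Prepare a twofold dilution series of the treated RNA. Load identical series on denaturing urea-polyacrylamide gels, each with a vehicle lane and a size marker.
5. Transfer and crosslink both membranes in the same way. Hybridize with probes covering the same part of the 5′ half, so that only the label differs.
6. Collect several exposures, and record the lowest input at which each probe shows the half clearly above background. Repeat with fresh aliquots.

Expect arsenite to cut only about one or two percent of the tRNA. The full-length band will dominate, so run the gels far enough that its signal does not spill over the half. A modest band suits your purpose, since it makes a realistic test of sensitivity.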